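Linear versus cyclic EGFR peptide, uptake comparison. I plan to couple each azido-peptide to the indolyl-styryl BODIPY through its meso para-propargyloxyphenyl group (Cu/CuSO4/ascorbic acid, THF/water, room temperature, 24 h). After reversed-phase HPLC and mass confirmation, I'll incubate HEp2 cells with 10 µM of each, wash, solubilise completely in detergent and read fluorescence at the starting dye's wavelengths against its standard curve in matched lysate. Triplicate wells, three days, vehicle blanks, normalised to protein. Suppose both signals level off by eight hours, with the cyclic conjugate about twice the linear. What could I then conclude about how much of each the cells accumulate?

I could conclude that HEp2 cells accumulate about twice as much cyclic conjugate as linear conjugate per milligram of protein at 10 µM, with both reaching a plateau by eight hours. The standard curve will convert those readings into approximate molar amounts.

That relies on the starting dye being a fair standard for both conjugates, so could forming the triazole move their absorption or emission away from my wavelengths? It would have to alter the conjugated system responsible for the colour, which is the BODIPY core and its indolyl-styryl extension. The meso phenyl ring is twisted out of that plane, and the reacting alkyne lies beyond an oxygen and a saturated CH2, which breaks conjugation. I would expect a shift of a few nanometres at most, against bands tens of nanometres wide. Both conjugates also have the same linkage, so any small effect would be shared and could not produce a twofold difference. The starting dye's wavelengths are suitable.

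Complete solubilisation puts both conjugates and the standard in the same detergent environment, so differences in aggregation or location inside the cells should not carry through to the reading. Each molecule bears one dye, HPLC removes unreacted dye, vehicle blanks account for autofluorescence, and protein normalisation corrects for the amount of cell material per well.

Because both signals have levelled off, the difference reflects how much the cells hold at plateau, rather than the cyclic conjugate simply getting there sooner. The quantity measured is total cell-associated conjugate after washing, both surface-bound and internalised.

I'll average the triplicates within each day, express the results as pmol per mg protein, and report the roughly twofold cyclic-to-linear ratio with its spread across the three days.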